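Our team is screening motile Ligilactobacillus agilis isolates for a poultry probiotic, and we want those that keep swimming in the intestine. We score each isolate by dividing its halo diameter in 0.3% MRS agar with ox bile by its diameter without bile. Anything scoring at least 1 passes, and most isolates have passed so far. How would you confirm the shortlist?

Retest the isolates in liquid before trusting that cutoff. Your ratio assumes that both plates resist swimming equally, yet as little as 0.1% bile salts can loosen a 0.3% gel. An isolate slowed by bile might therefore pass. This rests on limited observations in LB, so your ox bile and MRS need their own check.

Culture each candidate with and without bile and film it without changing the medium. Rank candidates mainly on how well they retain their motile fraction and speed, meaning distance along the track per second.

To keep using plates, time identical beads sinking into sterile gels at assay temperature, reading depth after a fixed interval. If bile increases the depth, try it with 3.0, 3.5, 4.0 and 4.5 g agar per litre and choose whichever behaves most like the control. Check that rankings survive at nearby concentrations in both media, because matching firmness may not match pore structure.

Testing washed, bile-exposed cells on bile-free agar removes the gel difference too, but could pass isolates that stall in bile and recover quickly.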